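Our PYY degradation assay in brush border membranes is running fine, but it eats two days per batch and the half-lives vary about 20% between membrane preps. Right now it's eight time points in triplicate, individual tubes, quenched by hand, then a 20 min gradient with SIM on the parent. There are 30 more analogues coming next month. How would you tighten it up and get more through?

I'd move the incubation into a 96-well plate and shorten the gradient first. Your 24 injections take at least eight hours per analogue, whereas six time points in duplicate on a five minute cycle take one. Try a 50 × 2.1 mm C18 column at 0.5 mL/min with a two to three minute gradient, diverting the salts to waste. Use MRM if you have it, and compare a few old samples on both methods, since barely clipped products can coelute and interfere with parent SIM.

Run the reactions in low-bind plates at 37 °C, sampling at around 0, 10, 20, 40, 80 and 160 minutes. With a multichannel pipette, transfer 25 µL into 50 µL of cold acetonitrile containing 1% formic acid and internal standard. Spin, dilute with water to preserve peak shape, and check recovery once, particularly for lipidated analogues. A no-membrane control needs only the first and last points.

A 20% spread between preps is ordinary, and pooling is the easiest cure. Make enough for all 30 analogues plus repeats, mix well, and freeze single-use aliquots at −80 °C. Include the same reference PYY on every plate and report half-lives relative to it. If you must change lots, match them by activity against that reference, because equal protein doesn't guarantee equal activity.

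If instrument time is still limiting, combine three or four analogues after quenching, provided their charge states and likely products don't overlap and you can afford the dilution. Incubate them separately so they don't compete for enzymes. If you only need a ranking, screen at 0, 30 and 120 minutes and save full curves for the best third.

Before the new compounds arrive, run a fast, a medium and a slow analogue through the new workflow. The same ranking, with half-lives within your present spread, is good enough to switch.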